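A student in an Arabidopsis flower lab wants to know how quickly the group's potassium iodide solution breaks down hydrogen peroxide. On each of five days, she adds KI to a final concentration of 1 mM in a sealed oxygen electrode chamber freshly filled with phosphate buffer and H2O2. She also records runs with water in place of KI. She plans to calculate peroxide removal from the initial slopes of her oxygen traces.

**1. When does following peroxide alone give an incomplete account of KI treatment?**

It does so when living, developing tissue is dosed for days. Arabidopsis petals treated this way can lose H2O2 signal while gaining superoxide signal, and either change could explain a phenotype. Labs do not all find the same response, so anyone treating tissue should check both species against a mock.

**2. Does that concern apply to her five days of measurements?**

No, because her chamber holds only buffer and reagents, replaced for every run. The superoxide rise is a response seen in living petals. She has no cells to respond and no phenotype to explain, and her five days are simply replicates of a chemical reaction. Her planned analysis is appropriate.

**3. How should she obtain the rate?**

She should convert the calibrated traces to oxygen concentration, fit their initial linear portions and subtract the water control's slope from the KI slope. Two peroxide molecules yield one oxygen molecule, so the decomposition rate is twice that difference. She can then report the mean and spread, with the temperature, pH and starting concentrations.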